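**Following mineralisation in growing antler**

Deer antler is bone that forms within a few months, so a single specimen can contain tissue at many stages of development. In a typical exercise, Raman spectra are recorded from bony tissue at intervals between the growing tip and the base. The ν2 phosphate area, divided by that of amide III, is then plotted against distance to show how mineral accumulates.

The phosphate band overlaps an organic shoulder centred near 393 cm⁻¹. Integrating both exaggerates mineral content, particularly towards the immature tip, while drawing a baseline from the shoulder cuts away true phosphate intensity.

The remedy is to model them together. Fit the region from 375 to 500 cm⁻¹ using one Gaussian restricted to about 392 cm⁻¹ and four more, initially near 420, 430, 450 and 460 cm⁻¹. Keep these four narrow enough to leave the shoulder alone. Their combined area is the mineral signal, and the organic component is excluded.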